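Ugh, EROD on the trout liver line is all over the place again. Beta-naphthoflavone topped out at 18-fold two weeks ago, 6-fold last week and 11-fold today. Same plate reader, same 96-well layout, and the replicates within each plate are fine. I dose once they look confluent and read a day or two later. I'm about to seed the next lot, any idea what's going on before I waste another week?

My bet is the timing, both "a day or two" and "look confluent". Tight replicates with shifting plates point to something that differs between runs. Beta-naphthoflavone is metabolised by the CYP1A it induces, so the response at 48 hours can be quite different from that at 24. Cells that have just met also respond differently from ones that have been packed for days.

For this lot, count the cells and fix the schedule. Assuming it's RTL-W1 or similar, try 30,000 to 40,000 per well, dose 48 hours later, and read exactly 24 hours after that. Seed from flasks of the same age each time, dose in fresh medium, and keep the serum lot and temperature constant.

Before seeding, pull up the raw values from the three runs, because the next suspect is your denominator. Basal EROD is often barely above background, so a tiny shift can turn 18-fold into 6-fold. If the induced wells agree and only the vehicle wells move, your induction is probably fine. Subtract cell-free blanks, read kinetically for 10 to 15 minutes, and report pmol resorufin per minute per mg protein, with samples expressed against that plate's beta-naphthoflavone maximum. If the induced values move, see whether they track exposure time.

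Reagents come third. Use single-use beta-naphthoflavone aliquots, match DMSO across wells at 0.5% or less, and make the ethoxyresorufin working solution fresh and keep it dark. Run a full curve, roughly 1 nM to 1 µM, since high concentrations inhibit EROD and a single top dose can miss the peak.

To settle it this week, seed two plates, each with your usual density and half that, and dose with both old and fresh stock. Read one at 24 hours and the other at 48. That tests timing, density and stock together. If it still wanders with those fixed, test for mycoplasma and thaw an earlier passage.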